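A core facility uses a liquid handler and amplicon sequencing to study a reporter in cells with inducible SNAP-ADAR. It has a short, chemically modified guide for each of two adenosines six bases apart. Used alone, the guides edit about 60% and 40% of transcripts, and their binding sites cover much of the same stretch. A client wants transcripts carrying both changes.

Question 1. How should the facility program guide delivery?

Answer 1. Dispense both existing guides into one transfection mix, each at its validated dose. Induce the editor 24 hours beforehand and maintain induction. A reasonable start is 2 pmol of each guide in 150 µL, reverse-transfected into 50,000 cells per well of a 96-well plate.

Separate delivery rounds or a new dual-site guide would seem necessary if the first guide stayed on the RNA. However, these short guides appear to bind, edit and leave. The edit remains, and the shared stretch becomes available again. Resistance to nucleases does not imply lasting occupancy, so the extra work may gain nothing.

Question 2. Which wells would reveal a need to change that program?

Answer 2. Alongside the mixture, include each guide alone, brought to the same total dose with a non-overlapping guide that also recruits SNAP-ADAR. This matters because guides attach covalently to a shared, finite enzyme pool. At harvest, sequester leftover guides with complementary DNA, then reverse-transcribe, amplify and calculate G/(A+G) from the read counts at each site.

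If editing falls from its usual level with any partner, suspect limiting enzyme or delivery and titrate the dose. Try staggering or redesign only if the loss is specific to the overlapping pair. Keep these controls, because direct evidence is thin and brief binding is inferred. Long encoded guides, much tighter-binding chemistries and endogenous ADAR may behave differently.

Question 3. How should the facility measure the doubly edited product?

Answer 3. Count reads with G at both positions. Site yields p and q only place that fraction between max(0, p+q−1) and min(p, q). Yields of 0.6 and 0.4 therefore allow anything from zero to 40%, with pq, or 24%, expected under independence. For a protein readout, deliver both guides again at 48 hours and assay at about 72 hours, adjusting this single-guide schedule to the reporter's turnover.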